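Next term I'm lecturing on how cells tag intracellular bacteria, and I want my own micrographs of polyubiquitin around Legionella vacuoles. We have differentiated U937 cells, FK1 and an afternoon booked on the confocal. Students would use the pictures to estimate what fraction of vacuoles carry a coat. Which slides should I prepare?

Prepare intact cells infected for 1–2 hours with wild-type bacteria, a matching dotA slide, and one without primary antibody. View all three with the same settings, below saturation. Rings usually show in U937 cells, but labs disagree, and one describes losing them in bright cytosol. Preview your slides so students don't count obscured coats as absent.

Should FK1-dependent glare cover the wild-type rings, staining isolated vacuoles from both infections is worth a try. If wild-type rings are crisp and dotA is essentially bare, photograph that intact pair for your lecture.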